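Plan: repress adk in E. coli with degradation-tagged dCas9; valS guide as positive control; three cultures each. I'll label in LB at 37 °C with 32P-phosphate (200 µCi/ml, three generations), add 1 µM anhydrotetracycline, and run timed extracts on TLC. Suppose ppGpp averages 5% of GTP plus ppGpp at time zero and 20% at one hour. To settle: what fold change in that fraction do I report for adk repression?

We are comparing each culture with itself an hour earlier, so let's ask what else changes. It has received anhydrotetracycline and begun making dCas9 and guide RNA. Could that alone quadruple the fraction? It would require substantial starvation-like stress. In LB, roughly 0.45 µg/ml of this weak translation inhibitor is generally tolerated, and the degradation tag limits dCas9 accumulation. That is an unlikely explanation, although a non-targeting guide would test it more directly than valS does. The extra hour of growth should also matter little provided we stay at low density.

Next, does the labelling cancel? Nucleotide phosphates turn over quickly, so after three generations both pools should have essentially the same specific activity per phosphate. Loading and overall recovery cancel within each lane. The phosphate count does not cancel perfectly, because ppGpp has four and GTP has three. If our percentages are raw counts, correcting gives about 3.8% and 15.8%, or 4.2-fold, which barely moves the answer.

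Finally, losing adenylate kinase disturbs nucleotide pools, so GTP could fall. To explain the whole shift with constant ppGpp, it would have to drop almost fivefold. A smaller contribution is plausible and matters for claims about ppGpp concentration, but the fraction is what we set out to report.

So we report a fourfold increase in ppGpp/(GTP + ppGpp), from 5% at time zero to 20% one hour after inducing adk repression, with the spread across the three cultures.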